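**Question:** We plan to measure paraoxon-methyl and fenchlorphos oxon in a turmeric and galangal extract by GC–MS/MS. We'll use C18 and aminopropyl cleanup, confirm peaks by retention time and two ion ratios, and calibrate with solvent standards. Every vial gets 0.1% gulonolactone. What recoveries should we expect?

**Best answer:** Misidentified spice peaks are the usual fear, but your ion ratios guard against those. I'd ask instead whether a clean standard can represent a crude sample. Whatever accompanies a target can weaken its signal while the standards escape. In competitive antibody assays of vaccines, a preservative lowers the signal, possibly by damaging the reagents.

Your passengers are plant constituents, and suppression would make contaminated lots look acceptable. Oxons are expected to read high, yet in a ginseng, ginger and Japanese pepper preparation these two can read about half their true level, even with gulonolactone throughout. The protectant combined with matrix may be responsible.

For your extract that's only a suspicion. Spike cleaned extract at your limit and compare it with solvent standards in triplicate, with and without protectant, subtracting unspiked responses. If it reads low, try matrix-matched calibration, and require 70–120% recovery from an independent pre-extraction spike.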